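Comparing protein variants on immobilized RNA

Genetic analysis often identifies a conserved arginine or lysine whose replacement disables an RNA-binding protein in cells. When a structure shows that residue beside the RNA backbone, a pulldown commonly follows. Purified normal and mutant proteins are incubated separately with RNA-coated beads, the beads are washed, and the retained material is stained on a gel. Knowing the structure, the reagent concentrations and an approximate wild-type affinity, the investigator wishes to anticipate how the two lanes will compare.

Biological importance is a poor guide to band intensity, and relying on it can underestimate recovery severalfold. A sound prediction proceeds in five stages.

First, survey the entire binding surface. An extended, high-affinity channel that loses one peripheral backbone contact should provisionally be expected to give a band near wild-type strength. Larger reductions are likely if the surface is small, the contact is buried or recognizes a base, several contacts are lost, folding fails, or binding was marginal already.

Second, compare the concentrations with the dissociation constant, Kd. The bound fraction of protein is

f = [S − sqrt(S² − 4PR)] / (2P),

in which P is total protein, R is total RNA sites and S = P + R + Kd. Stained gels generally call for micromolar reagents. At 1 µM protein and 2 µM sites, raising Kd from 10 nM to 100 nM moves f from 99% to 92%. Even a hundredfold weakening leaves 59% bound. This insensitivity is central to reading the gel.

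Third, treat washing as a separate loss. In the absence of rebinding, a complex with dissociation rate koff survives for time t with probability exp(−koff × t). Over one minute, rates of 0.003, 0.006 and 0.03 per second leave 84%, 70% and 17%. Predicting a faint band thus requires grounds for a large rate increase, and moderate salt alone does not supply them.

Fourth, measure. Comparable input-normalized bands demonstrate continued binding, whereas comparing affinities requires a gel shift titration with trace RNA or rates from biolayer interferometry.

Fifth, seek other explanations for the phenotype. Surface residues may also bind partner proteins, and an introduced cysteine may form disulfides, for which serine provides a control.

These figures are illustrative. Direct evidence is sparse and laboratories have reached differing results, so readers should test the prediction on their own protein.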